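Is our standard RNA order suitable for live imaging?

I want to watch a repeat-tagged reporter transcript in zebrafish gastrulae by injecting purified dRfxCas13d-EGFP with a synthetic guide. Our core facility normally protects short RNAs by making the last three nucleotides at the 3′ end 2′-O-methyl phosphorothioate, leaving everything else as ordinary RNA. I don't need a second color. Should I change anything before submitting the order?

Best answer: Submit it as written. End chemistry becomes a concern for Cas13 guides when it lands on the direct repeat, which the protein has to recognize. That would happen with a 3′ modification on a PspCas13b guide, where a dye in that position can eliminate labeling.

You are using RfxCas13d, whose guides run 5′-repeat-spacer-3′. Your facility's three protected nucleotides therefore fall on the free spacer end, and the repeat remains native. This is an established placement for that protein, and it can make a target visible where a plain guide gives nothing. There is no reason to move the protection or to add more at the 5′ end.

Have the RNA purified by HPLC, preassemble it with the protein, and inject about 1 nL into one-cell embryos. Include the reporter at 50 ng/µL if it is on a plasmid. If the spots are faint, titrate the protein upward, since extra dRfxCas13d can help. Include the usual unmodified and non-targeting guides, and verify the nuclear spots with single-molecule FISH.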